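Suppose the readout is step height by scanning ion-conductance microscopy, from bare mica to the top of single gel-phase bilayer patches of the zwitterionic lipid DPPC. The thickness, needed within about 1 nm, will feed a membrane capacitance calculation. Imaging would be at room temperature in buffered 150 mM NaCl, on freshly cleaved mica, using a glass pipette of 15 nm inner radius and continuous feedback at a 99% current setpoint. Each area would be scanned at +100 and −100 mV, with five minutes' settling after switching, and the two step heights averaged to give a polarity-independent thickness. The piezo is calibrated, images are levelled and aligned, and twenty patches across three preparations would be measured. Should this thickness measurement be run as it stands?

What I would actually record is the piezo movement needed to hold the current at 99%. That equals the step height only if the pipette keeps the same gap over mica and DPPC.

Calibration and levelling deal with scale and tilt, and twenty patches should control random scatter. DPPC is well below its melting transition, and with a gap of the order of the pipette radius I don't expect compression. None of this tests whether the gap stays constant.

Mica is strongly negative, whereas DPPC is nearly neutral, so the surface charge changes exactly where the height does. The Debye length in 150 mM salt is about 0.8 nm, which initially seems reassuring against a gap of 15 nm or more. But the approach curve is very shallow at this setpoint. If the 1% drop develops over roughly 20 nm, a current change of just 0.05% looks like 1 nm. For an effective mica charge of a few tens of mC/m², the excess counterions match the ions in about a nanometre of bulk solution. They can conduct along the surface and alter the salt concentration at the tip under bias, so screening doesn't dispose of the problem.

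Does averaging the polarities remove it? It cancels the part of the error that reverses with voltage. Extra surface conduction helps carry current in both directions, however, and would remain. The charged glass tip also rectifies, enriching salt at one polarity and depleting it at the other, so the two offsets needn't be equal and opposite. Five minutes' settling removes transients but leaves these steady effects. I can't say the residual will exceed 1 nm, but my estimate puts it on that scale, and every patch would share it. The mean could be very reproducible and still wrong.

Even a true geometric step includes the water beneath the bilayer and the hydrated headgroups, while capacitance is governed mainly by the hydrocarbon core. That difference could be around 2 nm, also beyond my tolerance.

I wouldn't run this as it stands. I would take the step height from low-force AFM in the same buffer, where the electrostatic offset should be much smaller, and subtract explicit water and headgroup allowances before calculating capacitance.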